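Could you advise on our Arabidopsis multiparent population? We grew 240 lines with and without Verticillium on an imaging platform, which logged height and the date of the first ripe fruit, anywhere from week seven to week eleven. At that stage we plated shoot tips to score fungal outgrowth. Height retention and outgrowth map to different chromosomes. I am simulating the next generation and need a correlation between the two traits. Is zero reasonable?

Separate loci do not justify zero, because both traits can follow development time. Take days to ripening in controls (D), inoculated height divided by control height (H), and outgrowth (C). Across lines, calculate r(H,D) × r(C,D), the correlation expected through development alone.

Slow Arabidopsis lines can be both more stunted and less colonised. If both correlations are moderately negative, expect roughly +0.3, with your healthiest-looking lines tending to carry more fungus. Evidence for that direction is narrow, so check your own signs. Then compare the product with your observed r(H,C), and simulate using the observed value.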